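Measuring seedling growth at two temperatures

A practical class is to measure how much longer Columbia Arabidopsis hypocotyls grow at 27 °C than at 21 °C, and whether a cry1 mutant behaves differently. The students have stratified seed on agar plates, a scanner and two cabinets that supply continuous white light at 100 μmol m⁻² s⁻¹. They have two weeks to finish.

Grow all plates at 21 °C for four days, then move half to 27 °C for four more. Intensity, schedule and day length must suit one another. Without long nights, wild type warmed from germination barely responds at 100 because CRY1 masks the response, so immediate warming needs about 10. Short days can work in bright light.

Report mean lengths and 100 × (warm − cool)/cool. Expect cry1's percentage to exceed wild type's with immediate warming in these cabinets, but to fall below it after pre-growth or dimming. Evidence is limited, so try both genotypes beforehand.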